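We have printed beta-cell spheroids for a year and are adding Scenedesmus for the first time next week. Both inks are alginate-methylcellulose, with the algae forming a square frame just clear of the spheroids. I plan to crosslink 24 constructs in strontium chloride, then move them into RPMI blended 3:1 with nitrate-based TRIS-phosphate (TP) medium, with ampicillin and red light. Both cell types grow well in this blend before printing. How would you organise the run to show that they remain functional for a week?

Add one step between the bath and the blend: a five-minute soak in TP. Good growth before printing does not show that the algae will survive this transfer. Freshly crosslinked Scenedesmus placed straight into RPMI-based medium can look healthy that evening and be dead a few days later.

Have your TP ready beforehand, and work in small batches. After ten minutes in 70 mM SrCl₂, draw off the bath and immediately add enough TP to cover everything. Wait the full five minutes, since rinsing for seconds saves little, and then exchange it for your blend. Stick with TP, as it is unknown whether an ordinary wash buffer works.

Your strain may behave differently, so divide the run among soaked frames, unsoaked frames and algae-only frames left in TP. Record colour and photosynthetic yield on days one, four and seven. If soaked frames lag initially, measure dissolved oxygen before discarding them. Beta cells reportedly tolerate the soak, but stain both co-culture groups for viability, because insulin stimulation ratios can look respectable with few survivors.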